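A quick reader, seeing heat-sensitive yeast grow better after a gene is deleted, credits the deletion. The strain may instead have recovered the unstable protein that it was short of, possibly through a compensating mutation favoured during culture. The deleted pathway then receives a role that it never had.

The opposite error occurs when a mutation is repaired in evolved bacteria to see whether they need it to use a nutrient. If the starter medium includes that nutrient, replacement mutants probably accumulate, and a necessary mutation seems optional. Both errors assign the behaviour of a propagated population to the genotype that began it.

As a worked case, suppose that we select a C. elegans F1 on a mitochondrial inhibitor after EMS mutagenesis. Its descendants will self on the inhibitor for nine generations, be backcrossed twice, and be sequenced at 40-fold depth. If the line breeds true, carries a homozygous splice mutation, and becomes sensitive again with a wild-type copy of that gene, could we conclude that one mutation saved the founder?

The claim concerns an ancestor, while every measurement follows generations in which fitter types could displace others. Selfing stands where the microbial cultures stood, and the splice mutation, like the yeast deletion, risks getting undue credit. The microbes, however, appear to acquire something, whereas the worms may shed something, so the check needs early material.

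A selected F1 can be doubly heterozygous for recessive loss-of-function mutations in one complex. If the splice allele suffices when homozygous, a partner in an essential gene becomes a pure cost and is probably removed. This rests on little evidence, but it would yield all three supposed results, so the conclusion is premature.

Freeze the founder's first descendants and sequence them, before backcrossing, alongside the parent. Retain heterozygous variants, including those absent later. Recreate the splice allele in a clean background and test both zygosities. If heterozygotes survive as the founder did, one mutation is enough. If they fail, compare candidate double heterozygotes with each single at the original dose, scoring many animals because survivors may be few and scrawny.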